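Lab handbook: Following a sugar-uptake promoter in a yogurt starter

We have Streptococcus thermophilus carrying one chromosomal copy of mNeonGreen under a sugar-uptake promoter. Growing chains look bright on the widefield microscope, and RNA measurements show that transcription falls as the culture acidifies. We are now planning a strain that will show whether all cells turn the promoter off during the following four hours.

Plain mNeonGreen lingers after synthesis ends, so it needs an ssrA degradation tag. The customary ASV ending may cost too much signal. In S. pyogenes it leaves single-copy mNeonGreen nearly invisible, whereas the supposedly stable LDD ending stays visible and loses about half in three hours. That evidence is narrow, so retest both here.

1. Append this species' own full tag, making LDD and ASV versions. Put untagged and promoterless controls at the same site, since position affects expression.
2. Image growing cells first, in low-autofluorescence medium. Reject any version that does not clearly exceed the promoterless control, because dimming cannot be followed from background level. Decay rates predict brightness poorly.
3. Block translation in exponential phase with 100 µg/mL spectinomycin, if the strain is susceptible, beside a water control. From background-subtracted signal, calculate k = −ln(F(t)/F(0))/t and half-life = ln(2)/k.
4. Keep the mildest visible tag that fades enough within four hours.
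5. Repeat the block after acidification and compare treated with untreated cells, since both decay and fluorescence can change as conditions do.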